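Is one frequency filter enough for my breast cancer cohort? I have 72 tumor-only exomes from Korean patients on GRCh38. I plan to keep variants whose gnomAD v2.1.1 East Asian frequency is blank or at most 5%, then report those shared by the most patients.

No. On GRCh38, that older annotation can miss very common alleles, so your blanks may include polymorphisms that will look like recurrent cancer mutations. Absence does not show rarity.

Normalize the calls and reannotate with gnomAD v4.0 or later, keeping blanks distinct from zero. Filter anything above 5% in East Asian exomes, East Asian genomes or a Korean panel such as KOVA 2. The additional removals aren't necessarily germline, so tag them and keep the records. Protect known somatic hotspots, and look up highly recurrent survivors before reporting them.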